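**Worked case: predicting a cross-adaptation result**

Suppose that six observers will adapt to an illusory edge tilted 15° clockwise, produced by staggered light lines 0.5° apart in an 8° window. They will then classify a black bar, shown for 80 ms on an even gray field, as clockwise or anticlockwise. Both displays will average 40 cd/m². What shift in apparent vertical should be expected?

A prediction must take account of the whole display, including parts that are irrelevant to the task. When these differ between adaptor and test, aftereffects are generally weaker, conceivably because some adaptation is expressed only in its original context.

Here the staggered lines give way to a blank field, and the shared 40 cd/m² does not make the two alike. Expect a small shift, perhaps indistinguishable from zero. Reading this as proof of independent mechanisms would be a mistake.

Transfer that gray conceals can appear when the test background resembles the inducers. Redraw the same light lines without the stagger, displaced by 0.25°, in the same window and on the same field, and superimpose the bar. Retain gray and add short orthogonal lines as mismatched conditions, all at 40 cd/m². For each background, fit a logistic function to the clockwise responses and subtract the unadapted midpoint from the adapted one. Expect the clearest repulsion on the matched lines, although much less than a real adapting bar produces, and estimate its size from these observers.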